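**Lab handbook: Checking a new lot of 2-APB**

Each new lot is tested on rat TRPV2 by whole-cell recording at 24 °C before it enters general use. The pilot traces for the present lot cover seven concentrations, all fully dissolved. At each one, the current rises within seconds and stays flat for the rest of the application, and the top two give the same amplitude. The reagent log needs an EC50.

A current that has stopped changing supplies the steady-state value a fit needs. Heat priming followed by recording at 42 °C is for weak, poorly soluble agonists whose currents keep creeping upward. These settle in seconds, so proceed normally.

1. Stay at 24 °C, because the responses already finish there.
2. Subtract the agonist-free baseline from each plateau to remove standing current.
3. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill slope. The matching top responses anchor Imax.
4. Log the EC50 with voltage and temperature, so that lots can be compared.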